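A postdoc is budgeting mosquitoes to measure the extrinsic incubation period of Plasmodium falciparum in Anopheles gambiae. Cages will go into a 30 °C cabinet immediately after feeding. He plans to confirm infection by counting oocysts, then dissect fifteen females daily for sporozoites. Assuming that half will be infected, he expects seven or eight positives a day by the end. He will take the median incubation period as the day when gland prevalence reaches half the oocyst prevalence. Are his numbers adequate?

The cabinet is above 28 °C, where oocyst prevalence can stop being the ceiling that gland prevalence approaches. In a laboratory pairing of his two species, nearly all surviving oocyst carriers develop gland sporozoites at moderate temperatures, yet only around one in seven does at a steady 30 °C.

If his strains behave similarly, fifteen dissections will yield about one positive. Gland prevalence would never reach his halfway mark, and he might infer slow development, although successful sporozoites actually arrive sooner in the heat.

He should count oocysts at their expected peak and raise daily gland dissections to about 60, continuing until prevalence flattens. Even that would give only about four positives per late day.

He should then fit midguts and glands jointly, treating gland positives as binomial with probability O × C × F(t), assuming survival is unaffected by infection. Here O is oocyst infection probability, C is the share of carriers that ever become gland-positive, and F(t) describes their timing.

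I recommend quadrupling the daily sample, estimating C freely, and reading the median where F(t) equals 0.5.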